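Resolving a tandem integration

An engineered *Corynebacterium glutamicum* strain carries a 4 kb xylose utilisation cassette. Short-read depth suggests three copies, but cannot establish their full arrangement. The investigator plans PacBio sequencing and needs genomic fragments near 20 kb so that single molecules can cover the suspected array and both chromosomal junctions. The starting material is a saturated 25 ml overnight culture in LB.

The customary first choice is mechanical disruption, yet its 2–8 kb fragments could not span this array. Unaided detergent tends to leave the cells intact. A better option is Zymolyase, whose usefulness here probably comes from the protease accompanying its glucanase, since yeast glucan is absent.

1. Harvest the cells for 5 minutes at 4,000 × g.
2. Suspend them with 30 units of Zymolyase 100T in 2 ml containing SDS (2% w/v), Triton X-100 and Tween-80 (each 2% v/v), DTT (5 mM), NaCl (250 mM), EDTA (2 mM) and RNase A (1 mg/ml).
3. Hold at 50°C for 30 minutes to favour proteolysis, then at 37°C for 3 hours, inverting occasionally. Viscosity should rise.
4. Purify by phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation, handling gently with wide-bore tips.

Verify a size near 20 kb on a low-percentage gel and determine yield fluorometrically. Neither the mechanism nor reliability across strains is established, so run a control omitting Zymolyase. Because long input can still give short reads, confirm that individual reads cross both junctions.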